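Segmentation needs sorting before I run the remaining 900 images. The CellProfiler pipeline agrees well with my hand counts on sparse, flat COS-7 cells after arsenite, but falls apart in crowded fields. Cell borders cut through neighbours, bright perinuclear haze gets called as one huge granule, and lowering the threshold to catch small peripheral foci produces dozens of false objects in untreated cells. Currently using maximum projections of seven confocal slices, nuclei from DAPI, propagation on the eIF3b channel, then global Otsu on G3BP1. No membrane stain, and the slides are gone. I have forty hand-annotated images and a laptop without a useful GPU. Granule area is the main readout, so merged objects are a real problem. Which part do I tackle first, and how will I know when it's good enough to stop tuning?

Fix granule detection first, since it determines your area readout. Global Otsu is probably separating bright cytoplasm from dim, and it will find a threshold even when there are no granules. Everything below runs on a laptop.

1. Split the annotated images into 25 for tuning and 15 for a final test, balancing treatment and crowding. If the annotations are only counts, outline granules in a few cells per image to validate area.

2. Remove the haze with EnhanceOrSuppressFeatures, using Speckles with a feature size just above your largest real granules. Too small a setting will shrink them.

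3. Apply one fixed threshold to the enhanced images, chosen using both untreated and arsenite cells. If brightness varies between sessions, try Robust Background with a lower bound. Start with a minimum diameter of about three pixels.

4. Declump by intensity, and inspect oversized objects before discarding them. If merging persists, check the stacks, since projection can fuse granules at different depths. Fewer slices, chosen by a consistent rule, may help.

5. Then improve the borders by smoothing eIF3b and raising the propagation regularisation, or use Distance-N. If they remain unreliable, report total granule area per field divided by nuclear count, which needs no borders and tolerates merging.

Set your stopping criteria before opening the test set. I'd accept total area within about 10 to 15% of manual, object precision and recall around 0.85, under 5% merged objects and near-zero detections in untreated cells. Most importantly, error shouldn't track crowding or differ between the treatments you're comparing. Re-annotate five images blind, because you can't expect the pipeline to beat your own repeatability.

If it passes, freeze the settings, run all 900 with saved overlays and inspect a random 30. If a day's tuning doesn't get you close, train an ilastik pixel classifier on granule, haze and background, then feed its probability maps into CellProfiler.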